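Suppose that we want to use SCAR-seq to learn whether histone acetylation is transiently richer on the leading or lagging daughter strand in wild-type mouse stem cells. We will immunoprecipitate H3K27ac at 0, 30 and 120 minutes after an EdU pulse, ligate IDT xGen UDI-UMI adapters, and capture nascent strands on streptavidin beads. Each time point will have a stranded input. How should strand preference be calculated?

Begin by observing that the sequencer reports on the captured molecule indirectly, through several rounds of copying. Any such chain may preserve or reverse orientation. A reversal spares the size and timing of an effect, so even a persuasive time course says nothing about which way round it is.

For the adapters in this case, the reported outcome is reversal: read 1 represents the complement of the nascent strand. Why is unknown, and the finding should not be extended to other UMI adapters. Conventional scoring would show any acetylation bias fading at the correct rate, but on the wrong daughter strand.

Let F and R be the input-subtracted forward and reverse read 1 signals. After confirming that the software makes no swap of its own, calculate (R − F)/(R + F), the negative of the conventional score. Then anchor the series with H4K20me2 from MCM2-2A cells, which strongly favours the leading strand, using identical adapters and analysis. It should give negative values left of initiation zones and positive values to their right. If it gives the reverse, invert the scores at all three time points.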